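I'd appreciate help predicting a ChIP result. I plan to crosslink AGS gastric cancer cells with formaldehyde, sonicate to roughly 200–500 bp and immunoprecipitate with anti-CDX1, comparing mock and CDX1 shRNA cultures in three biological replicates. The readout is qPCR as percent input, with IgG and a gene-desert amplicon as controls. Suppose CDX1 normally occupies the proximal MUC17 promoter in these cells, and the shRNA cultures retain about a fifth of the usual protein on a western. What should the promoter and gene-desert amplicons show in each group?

Percent input reports the fraction of copies of a locus recovered with the antibody. At the MUC17 promoter, this should consist of a CDX1-dependent component plus nonspecific background, while the gene desert should contribute background alone.

One concern is that losing CDX1 could make the promoter less active and more compact, changing its shearing or nonspecific recovery independently of binding. However, each culture is normalised to its own input, which largely corrects for differences in chromatin release, and IgG at the same amplicon tracks changes in stickiness. To mimic the knockdown effect, chromatin state would have to cause a severalfold change in recovery that escaped both controls. That is unlikely to rival the direct effect of removing four-fifths of the antigen. If the promoter closes and admits less CDX1, that is still a real loss of occupancy.

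A second consideration is that occupancy need not scale with total protein. A strong site can stay partly filled after depletion, although preserving the full signal would require CDX1 to be well above saturation normally. Nothing given suggests this, so it mainly limits how precisely the drop can be predicted.

Mock cultures should therefore show clear MUC17 promoter enrichment over both IgG and the gene desert. In shRNA cultures, the promoter signal should fall substantially, probably remaining somewhat above background, and not necessarily to exactly one-fifth. The gene desert should stay low, near IgG and similar in both groups, with IgG low at both amplicons. That pattern would support specific CDX1 occupancy of the promoter.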